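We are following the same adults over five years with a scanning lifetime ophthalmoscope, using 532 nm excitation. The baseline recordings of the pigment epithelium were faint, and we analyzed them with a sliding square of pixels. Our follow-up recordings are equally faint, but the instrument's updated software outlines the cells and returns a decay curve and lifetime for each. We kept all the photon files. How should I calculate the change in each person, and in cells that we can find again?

Your analysis changed between visits, and that alone could look like aging. In dim retinal data, fitting photons pooled by cell tends to return longer mean lifetimes than fitting sliding squares. One possible reason is that the fuller histogram exposes a slow tail that sparse ones miss.

Reprocess both visits alike. Total the raw counts in each intact cell without its one-pixel boundary, keep totals of 300 or more, and fit a biexponential by maximum likelihood. Calculate τm = a₁τ₁ + a₂τ₂ using fractional amplitudes, average within each person and visit, and subtract baseline from follow-up.

Also compare the old and new baseline values, since their difference measures the processing offset directly. This matters because laboratories have not all seen the same behavior. Photon numbers and the estimator can alter the gap, so repeat the fits with randomly thinned counts and with a Bayesian fitter.

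Track relocated cells by phasor position, meaning the mean cosine and sine of their photons' arrival phases within the laser cycle. Separate fit components fluctuate too much between visits, even with pooling.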